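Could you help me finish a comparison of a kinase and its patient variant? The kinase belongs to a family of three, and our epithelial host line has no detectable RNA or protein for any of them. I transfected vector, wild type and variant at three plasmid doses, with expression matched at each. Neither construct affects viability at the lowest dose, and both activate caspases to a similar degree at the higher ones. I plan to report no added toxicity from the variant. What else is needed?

Your reading is reasonable, and you can go ahead with the direct comparison.

Similar killing can mislead when the host makes a paralog that shares the protein's job. Transfected wild type then adds to existing activity and may become toxic enough to conceal a harmful variant. That calls for repeating the comparison with the paralog depleted. Your line makes neither of the other family members, so there is nothing to deplete and no reason to add siRNA arms.

1. At each dose, divide viability and caspase signal by the corresponding vector values.
2. Fit construct, dose and their interaction, treating each independent transfection day as a block. Average replicate wells within a day.
3. Report the difference between variant and wild type with its confidence interval, so readers can see how large an effect remains possible.
4. Show the expression blots beside the curves.

State that you detected no excess toxicity in this line over this expression range. Whether the variant causes disease is a broader question, better addressed in patient cells and corrected controls.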